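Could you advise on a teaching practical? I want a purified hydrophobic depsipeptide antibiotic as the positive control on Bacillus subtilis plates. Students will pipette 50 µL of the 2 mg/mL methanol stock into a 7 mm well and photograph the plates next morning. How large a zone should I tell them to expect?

I wouldn't promise one yet. You are relying on a poorly soluble substance at full strength, and these sometimes do less when concentrated. Plant extracts diluted from ethanol can damage cell membranes at modest doses while seeming gentle at large ones, possibly through precipitation. Your wells will hold 100 µg, so the control might be blank and the class might blame their technique.

A hydrophobic peptide's zone can be largest at a few micrograms and absent at ten times as much. This rests on limited evidence and has no known explanation, so rehearse with yours. Try the stock and 2-, 20-, 200- and 2,000-fold dilutions, all at 50 µL. Find where zones begin and end with twofold steps, then give students a dose comfortably between those limits.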